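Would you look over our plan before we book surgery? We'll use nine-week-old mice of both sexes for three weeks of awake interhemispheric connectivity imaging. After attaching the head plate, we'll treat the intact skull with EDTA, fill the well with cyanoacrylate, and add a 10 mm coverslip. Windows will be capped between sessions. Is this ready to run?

One step has you racing a material that will then sit permanently in the light path. Whenever setting begins on application, inspection and repair must fit into whatever time the chemistry allows, and some faults emerge only afterward.

For you, that means bubbles and drying marks may be stranded beneath the glass. Connectivity needs both members of each left-right pair, so a one-sided patch covering 5% of the window removes about 10% from analysis. Left unmasked, it would suggest weak coupling.

I'd replace the cyanoacrylate in the window with NOA61, which stays fluid until UV exposure. Wait ten minutes after gluing the plate, then put a little in the center only, since filling the well first gives an uneven surface. Lower the glass, feed more in from the edges, and remove every bubble under magnification. Shield the eyes and cure for about two to five minutes at 310–330 nm, having tested your lamp on a spare drop.

You can omit the EDTA, which doesn't measurably improve vessel visibility. The evidence is limited and other groups' results are mixed, so check obscured area and vessel clarity in your first mice on surgery day and every week.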